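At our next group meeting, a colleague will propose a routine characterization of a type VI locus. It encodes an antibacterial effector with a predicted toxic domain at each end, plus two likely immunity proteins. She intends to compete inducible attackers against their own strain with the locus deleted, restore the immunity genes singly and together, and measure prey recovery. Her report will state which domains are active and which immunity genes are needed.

Nearly everyone would start with self-competition, and it often suffices. Her attackers should lack the chromosomal effector and express the complete protein or either truncation with an intact secretion domain. She needs empty-vector prey, plus empty-vector and secretion-deficient attackers. Conditions that work in Aeromonas are 4:1 attacker to prey, LB agar, 0.05% arabinose, and four hours at 30 °C. A truncation blocked by only one gene identifies a pair.

The plan falls short if a truncation does nothing. A known Aeromonas domain spares nonimmune kin although it is secreted and functional, so she could dismiss a real pair.

In that event, she should confirm secretion and express the domain in a different species, alongside a secretion-domain control. A cell-wall enzyme needs a periplasmic signal. If the domain proves toxic, that species becomes her new prey.

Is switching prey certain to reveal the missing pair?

No. The species she picks, even E. coli, may not be susceptible, and toxicity from internal expression does not guarantee killing by a delivered dose. If direct expression causes no harm, she should check that the protein is made and leave its activity unsettled.

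Switching prey also needs a different attacker, because the remaining antibacterial effectors would conceal this domain's contribution. She should identify them by comparing secretomes from the wild type and a secretion-deficient mutant, as sequence searches can miss one. After deleting them, with immunity and structural genes retained, she should see no killing until she supplies the full effector.

She should then repeat the mapping using the new prey, this attacker and stronger induction at once; 0.1% arabinose works in Aeromonas. Prey sensitive to both domains should need both genes against the complete protein. Any claim that the species differ requires matched attackers and induction.

I would approve the plan, provided that any domain sparing kin receives this follow-up.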